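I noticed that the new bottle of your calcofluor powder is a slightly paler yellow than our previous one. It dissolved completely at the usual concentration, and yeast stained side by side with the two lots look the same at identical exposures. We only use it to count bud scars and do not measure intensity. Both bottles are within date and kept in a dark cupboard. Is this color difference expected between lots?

Yes, a slight difference in shade between lots is normal, and nothing you describe suggests a problem. The powder's color can vary with particle size, moisture content and small amounts of residual salts, and a finer powder often looks paler.

Your side-by-side staining is the most useful check you could have done. The new lot dissolves completely and gives the same image at the same exposure, so you can use it at your usual concentration. Bud scar counts also tolerate small differences in brightness, so counts from the two lots can be pooled, and there is no reason to discard the older bottle.

Keep both bottles tightly closed, dry and dark, and note the lot number when you make a fresh stock. Solutions are more light sensitive than the powder, so store them in amber or foil-wrapped tubes. If the scars ever start to look faint, make a fresh solution before suspecting the powder.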